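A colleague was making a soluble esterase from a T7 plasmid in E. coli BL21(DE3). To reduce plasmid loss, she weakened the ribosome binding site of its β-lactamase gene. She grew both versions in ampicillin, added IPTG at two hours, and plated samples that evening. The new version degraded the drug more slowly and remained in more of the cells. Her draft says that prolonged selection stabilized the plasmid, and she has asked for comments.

Most people would first repeat the ampicillin cultures, but repeats cannot separate longer selection from the lower cost of making less enzyme. The drug is probably gone for most of induction anyway. She should also induce both constructs without ampicillin. Calculate retention as selective colonies divided by plain-agar colonies, then subtract original from new in each medium. If the gain shrinks without drug, selection contributes. If it stays similar, as it well may, selection is not the explanation, and reduced burden is likelier, though unproven. Her sentence should wait for that control.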